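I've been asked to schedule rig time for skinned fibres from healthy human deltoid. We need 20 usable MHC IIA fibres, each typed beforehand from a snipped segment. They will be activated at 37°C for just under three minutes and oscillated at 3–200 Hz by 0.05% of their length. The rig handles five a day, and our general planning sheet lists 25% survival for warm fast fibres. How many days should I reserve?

The obvious worry is wasting days on the wrong fibre type, but typing in advance removes that. What I can't account for is a survival figure with no method attached. How much a specimen tolerates of one stress often depends on the others applied with it, so a bare percentage may describe somebody else's experiment. Here heat gets the blame, while strain at the clips and large length changes probably do much of the harm. Taking the sheet literally gives 80 fibres and sixteen days, possibly over three times what we need.

In healthy vastus lateralis, IIA fibres get through this sort of run nearly as well as MHC I fibres, with about 5% excluded against 3%. That holds with glutaraldehyde-fixed ends under the clips, one maximal activation at 15°C before warming, and tiny oscillations, so I'll use all three. For deltoid I can only suspect the same.

Allowing 12% losses gives 20/0.88, or 23 fibres. I'll provisionally reserve five days and tally poor fits and tension losses above 10% as we go. If exclusions clearly exceed the allowance, I'll inspect fixation and handling, and then extend the booking using our own rate.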